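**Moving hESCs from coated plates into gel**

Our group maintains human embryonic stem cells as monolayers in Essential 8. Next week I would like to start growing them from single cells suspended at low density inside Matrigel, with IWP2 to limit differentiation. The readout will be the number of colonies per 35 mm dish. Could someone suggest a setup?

**Accepted answer**

Most people carry over their monolayer routine and rely on ROCK inhibitor alone, but that leaves many sparsely embedded cells dying. Give them serum albumin as well. Unlike mTeSR1, Essential 8 supplies none, and the combination supports roughly the same survival as 10% CloneR.

1. Make sterile Essential 8 containing **1% (w/v) serum albumin and 10 µM Y-27632**, plus 2 µM IWP2. Bovine or human albumin will do.
2. Suspend about 3,000 cells in 100 µL of it and mix with 100 µL Matrigel.
3. Allow 30–60 minutes at 37°C for gelling, then cover with 3 mL of the same medium.
4. After 24 hours, feed without albumin. Continue IWP2, and leave Y-27632 in until you have tested withdrawing it.
5. On day 5, work out percentage efficiency as 100 × colonies / cells seeded.

These are working doses from one laboratory, and results elsewhere are mixed. Check them by running three dishes each of inhibitor alone, albumin alone, both, and CloneR. If colonies remain scarce, try supplementing for all five days.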